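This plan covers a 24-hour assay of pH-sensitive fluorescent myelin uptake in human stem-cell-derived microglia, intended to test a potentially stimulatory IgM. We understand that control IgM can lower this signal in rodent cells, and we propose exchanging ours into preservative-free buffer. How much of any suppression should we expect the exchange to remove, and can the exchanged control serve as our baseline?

Use vehicle as the baseline on every plate, alongside both IgMs, and do not count on the exchange. It might remove all, some or none of any suppression, because preservative is only one possible cause. The effect is known for ChromPure Human IgM in BV-2 and primary rat microglia, so check control/vehicle in these human cells across three independent experiments. If suppression survives exchange, try a second nonbinding IgM, which may also suppress. We will judge increased uptake against vehicle and reserve the isotype for specificity.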